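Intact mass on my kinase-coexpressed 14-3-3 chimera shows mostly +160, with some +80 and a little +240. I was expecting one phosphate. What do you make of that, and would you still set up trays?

Most of your protein carries two phosphates, probably the intended one plus a second kinase site, with a little carrying three. Yes, I would set up trays, since an extra phosphate on a flexible stretch is often harmless, but I would keep some protein back.

Look first for serines or threonines in the motif, linker or tag remnant. If the kinase is PKA, also suspect Ser58 in zeta or its equivalent, which sigma lacks. That one matters because it lies in the dimer interface and can weaken dimerization, so check that the protein still runs as a dimer on size exclusion.

If you have a few milligrams, run a shallow anion exchange gradient, check fractions by mass and screen the cleanest +160 pool at about 10 to 15 mg/mL. Expect overlap, because the dimers will contain mixed forms. Don't assume that the +80 species is the one you want, as it may be a mixture of sites.

Meanwhile, send a sample for phosphopeptide mapping, asking for a second protease because trypsin can cut basic motifs too small. If the extra site is in the motif or linker, check that it isn't the one occupying the groove. PKA may phosphorylate a linker serine just before the motif's arginines, which can mimic a normal site by binding backwards. In maps worse than about 3.5 Å, count residues from the last helix and test both chain directions. Should the wrong site bind, or the crystals disappoint, mutate the extra site to alanine or switch to a short, monitored phosphorylation in vitro.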